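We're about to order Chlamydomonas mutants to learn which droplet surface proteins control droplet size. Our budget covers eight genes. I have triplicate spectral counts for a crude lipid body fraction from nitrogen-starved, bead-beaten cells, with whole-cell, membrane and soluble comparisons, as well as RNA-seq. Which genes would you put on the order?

Build the order around the most abundant, consistently detected lipid body proteins, leaving out obvious contaminants. Score each as count divided by length, expressed as a share of the sample total and averaged across replicates. A high score suffices, because authentic coat proteins may show no enrichment in any comparison. For that reason, your coat marker's ratio should neither set the bar nor discredit the isolation, provided it is abundant and droplets are intact. Keep RNA induction and anchor predictions subordinate. This advice has limited support, so check fusions against a lipid dye before buying.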